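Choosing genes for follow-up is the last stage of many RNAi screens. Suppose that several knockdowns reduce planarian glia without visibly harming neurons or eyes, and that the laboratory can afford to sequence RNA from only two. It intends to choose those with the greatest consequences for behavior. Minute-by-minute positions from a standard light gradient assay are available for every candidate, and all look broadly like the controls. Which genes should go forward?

Before ranking anything, test each candidate immediately before and after 20 minutes of continuous shaking under direct light. Glia-depleted animals can look nearly normal at rest, so the existing scores could lead you to discard the most informative genes.

Record a five-minute run from the gradient's middle. Place knockdowns and controls in matched dishes on an orbital shaker at 50 to 100 rpm, 25 to 30 centimeters below an LED lamp, using settings that neither warm the water nor impair controls. Rerun the assay without dark acclimation. Keep the delay identical across genes, or recovery could distort their order.

With darker positions scored higher and nonarrivals retained, estimate (knockdown after − knockdown before) − (control after − control before) for each gene, allowing for batches and repeated observations. Favor candidates with clearly negative values.

This test has little validation, so confirm the shortlist in fresh worms. Check the extent of glial loss too, since partial depletion may make an important gene look weak. Even a strong candidate could be acting through another tissue.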